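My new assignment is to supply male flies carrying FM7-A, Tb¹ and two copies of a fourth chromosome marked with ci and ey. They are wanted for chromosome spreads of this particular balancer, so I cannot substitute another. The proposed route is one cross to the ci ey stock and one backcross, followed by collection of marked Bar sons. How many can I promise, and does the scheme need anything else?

If I promised half the Bar sons, I could be promising flies that all die. I have to treat this balancer as two pieces. Ts(1) carries Bar and Tubby, and Ts(4) is an unmarked fourth bearing the X tip and rDNA. Making ci ey homozygous excludes Ts(4), leaving those males without essential genes.

Our copy might be unaffected, so I'll run the backcross on a small scale and inspect about 50 Bar sons. If around half are marked, the original scheme stands. If none are, but some Bar sisters are, I'll assume the translocation.

Rebalancing would normally be my first move, but this job requires Ts(1). I would therefore cross in Dp(1;f)1187, BDSC 3940, which supplies the tip and restores viability. I'd have to track that extra chromosome in every generation and tell whoever reads the spreads that the balancer still lacks its rDNA.

The yield, fertility and stock stability of rescued males aren't established. I'll order the duplication now and quote a number only after a pilot with sons and daughters counted separately.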